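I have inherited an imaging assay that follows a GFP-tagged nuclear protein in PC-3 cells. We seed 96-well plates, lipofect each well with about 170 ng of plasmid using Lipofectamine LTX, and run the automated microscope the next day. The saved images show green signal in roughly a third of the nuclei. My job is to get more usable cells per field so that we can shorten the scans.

First I should convert that dose. These wells have about one sixth the area of a 24-well plate's, so we are adding the equivalent of 1 µg. That is conventional, but for PC-3 it can be ten times the best amount. These cells take in plenty of plasmid, and the surplus probably activates DNA sensors whose downstream defenses suppress expression. Adding more would be unlikely to fill my fields, whereas a deep cut might.

I will seed about 8,000 cells per well and compare 170, 85, 42, 17 and 8 ng in triplicate, with 17 ng as my leading candidate. Every well gets 0.46 µL of LTX, pipetted from a master mix. The lipid must stay fixed as the DNA falls, however odd the ratio looks. I also won't make up the missing mass with empty vector. Its effect is untested, but it is foreign DNA too and could undo the gain.

At 24 and 48 hours I will image with nuclear and dead-cell stains, setting the GFP threshold on lipid-only wells. I need the positive fraction, brightness and live count, since they may peak at different doses and a dim nucleus may be useless for analysis. I will take the lowest dose on the plateau of usable cells per field.

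Parallel wells, including lipid alone, will supply medium for an interferon lambda ELISA. Downstream antiviral genes would tell me less, because they tend to stay on even at low doses. A fall in interferon would fit the sensing explanation without proving it, as the higher lipid-to-DNA ratio might simply make better complexes.

The evidence covers one line, reagent and reporter, and my scaling is approximate, so this pilot has to confirm it for our fusion. If fields remain sparse, I will try keeping serum present during transfection, then electroporation.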